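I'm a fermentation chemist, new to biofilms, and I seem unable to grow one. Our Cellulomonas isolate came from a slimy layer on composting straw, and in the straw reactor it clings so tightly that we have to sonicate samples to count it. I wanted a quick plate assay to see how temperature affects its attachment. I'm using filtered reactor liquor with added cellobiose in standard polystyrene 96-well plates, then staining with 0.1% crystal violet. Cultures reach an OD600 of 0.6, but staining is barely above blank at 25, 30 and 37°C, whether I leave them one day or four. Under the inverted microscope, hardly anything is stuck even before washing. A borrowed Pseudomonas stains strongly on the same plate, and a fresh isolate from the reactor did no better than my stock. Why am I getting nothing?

My best bet is that you're offering it the wrong surface. Cellulomonas degrades cellulose, and its grip on straw probably depends on binding plant fibre, so it may simply ignore polystyrene. Your checks already argue against poor growth, faulty staining, harsh washing or a domesticated stock.

There are two things to change, in this order:

- Give it cellulose. Add identical sterile discs of filter paper or uncoated cellophane to a 24-well plate, with straw pieces as a positive control.
- Reduce the cellobiose. Plenty of soluble sugar can favour free-living growth and may suppress attachment, so compare your usual level with a tenth of it and none.

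Cross those surfaces with the three sugar levels at 30°C for 24 and 48 hours, including bare wells and uninoculated blanks. Rinse the pieces, move them to fresh tubes, then sonicate and count as you do for the reactor. Skip crystal violet here, because it stains cellulose and straw heavily. If only straw works, use equal-sized, weighed pieces as your assay surface.

For the temperature comparison, give washed cells at the same OD just one or two hours to attach, and report the fraction bound. Longer incubations mix up attachment with growth and digestion of the surface.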